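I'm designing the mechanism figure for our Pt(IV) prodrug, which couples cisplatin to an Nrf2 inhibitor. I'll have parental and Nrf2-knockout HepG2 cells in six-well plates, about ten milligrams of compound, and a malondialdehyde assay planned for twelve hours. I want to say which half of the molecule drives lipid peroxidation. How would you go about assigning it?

Start with what has to happen before either half can act. The cell must split them apart, using resources that your deleted gene helps to provide. A knockout in that position can fail to respond because it never frees enough drug, which is easily mistaken for proof of the target.

For you, the splitting is a reduction, and Nrf2 loss may slow it by curtailing cystine import. Both halves would go quiet together, but you'd give the inhibitor all the credit. Not every lab's results point this way, so find out whether it applies to your compound.

Don't rest the figure on an unresponsive knockout, even one with raised basal peroxidation and proven headroom. Make the first panel five matched treatments in each line: vehicle, prodrug, cisplatin, ligand, and cisplatin plus ligand. Free cisplatin sidesteps activation, so a knockout that responds to it but not to the prodrug suggests faulty delivery.

Let the second panel decide. At three, six and twelve hours, measure total cellular platinum, plus intact prodrug and released ligand by LC-MS, in both genotypes. Glutathione is only context, whether low or normal, since protein cysteines can do the reducing. If uptake matches but release lags, report impaired activation. If both match, with headroom in the assay, a lost response supports Nrf2 dependence, and the first panel tells you whether platinum is needed too.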